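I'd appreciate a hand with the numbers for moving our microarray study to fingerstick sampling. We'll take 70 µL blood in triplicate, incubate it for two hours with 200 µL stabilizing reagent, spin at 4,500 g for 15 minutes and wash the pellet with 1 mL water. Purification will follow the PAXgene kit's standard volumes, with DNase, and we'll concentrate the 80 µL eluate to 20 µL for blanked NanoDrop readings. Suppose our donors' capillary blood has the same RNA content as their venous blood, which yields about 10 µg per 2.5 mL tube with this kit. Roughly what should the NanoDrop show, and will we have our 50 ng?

Scaling the venous yield gives me 4 ng per microlitre of blood, or 280 ng from 70 µL. In 20 µL, that is 14 ng/µL at unchanged recovery.

Could the standard volumes lose such a small sample? The reagent-to-blood ratio is essentially the usual one, and silica binding depends mainly on salt and alcohol concentrations, which are unchanged. Washes leave bound RNA in place. Some pellet and column losses are likely, but they would have to exceed 80% to leave less than 50 ng.

I also ask what would absorb at 260 nm without RNA. DNase and washing should remove most DNA, while concentrating the eluate raises any buffer or guanidinium background fourfold. Those salts mainly affect 230 nm, and I would expect an RNA-free preparation to read only a few ng/µL at most, without a proper 260 nm peak. Elution buffer concentrated the same way makes the appropriate blank.

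I expect roughly 10–14 ng/µL, corresponding to an A260 of 0.25–0.35 at the 10 mm equivalent path and about 200–280 ng per replicate. Purity ratios will be noisy and 260/230 may be low, but you should have your 50 ng comfortably, in about 4–5 µL.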